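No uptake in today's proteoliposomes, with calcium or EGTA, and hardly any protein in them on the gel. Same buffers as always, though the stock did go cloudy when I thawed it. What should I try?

Assuming the cloudy stock was your protein, it probably aggregated on freezing or thawing and never got into the liposomes. That would explain both the gel and the missing uptake, so I'd repeat with a different aliquot or a fresh prep.

Thaw it quickly, put it on ice and spin at 100,000 g for 20 to 30 minutes at 4 °C. Measure the protein in the supernatant and reconstitute using that concentration, ideally after checking for a clean size exclusion peak. Spin the cloudy stock alongside it and run both supernatants and pellets on a gel without boiling. Protein mostly in the pellet confirms aggregation, and that material isn't worth rescuing.

If other aliquots also turn cloudy, purify again and reconstitute the same day. For storage, add 10 to 20% glycerol, avoid overconcentrating and snap-freeze single-use aliquots, or freeze the finished proteoliposomes.

If the protein is still soluble, run samples from each reconstitution step, including an SDS wash of any Bio-Beads, to see where it disappears. If the cloudy stock was actually detergent or a lipid and detergent mix that is normally clear, make it fresh, since incomplete solubilisation can also prevent incorporation.

Check for a protein band before spending more label, and run an older working batch alongside if you have one.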